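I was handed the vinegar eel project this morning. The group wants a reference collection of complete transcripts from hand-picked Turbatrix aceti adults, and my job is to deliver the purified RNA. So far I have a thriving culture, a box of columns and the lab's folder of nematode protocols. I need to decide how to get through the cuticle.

My instinct is to digest with detergent and proteinase K, but in C. elegans that can fragment RNA even when shearing and cleanup follow. I could get a respectable concentration and still hand over broken transcripts. Milling undigested animals should recover about as much without that damage.

I'll put washed eels directly into RLT with 1% beta-mercaptoethanol, bead-mill straight away without heating, and column-purify. I can't assume this carries across species, so I'll first run three small pools on capillary electrophoresis, looking for sharp ribosomal peaks and an RNA Quality Number of 8 or better.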